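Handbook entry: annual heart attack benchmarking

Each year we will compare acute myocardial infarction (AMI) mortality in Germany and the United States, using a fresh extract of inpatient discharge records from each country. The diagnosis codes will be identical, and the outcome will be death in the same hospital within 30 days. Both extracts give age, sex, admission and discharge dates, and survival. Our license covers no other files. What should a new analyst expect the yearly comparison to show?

The usual calculation divides inpatient deaths, D, by inpatient cases, N, and it penalizes Germany. German records count early deaths that U.S. records omit because they occur in the emergency department before admission. Expect about one in eight U.S. hospital AMI deaths to be missing.

1. Calculate D/N anyway, so that readers can see what the correction changes.
2. In both countries, count stays with identical admission and discharge dates, N0, and their deaths, D0. Calculate (D − D0)/(N − N0). This sets aside the period in which recording differs most.
3. Standardize by sex and 5-year age group and retain transferred inpatients throughout, so that only one rule changes.
4. Mark the corrected rates as understating absolute mortality. The exclusion discards over a quarter of AMI deaths where recording is complete, and it could hide real differences in early care.

Expect the German-to-U.S. ratio to fall, with most of the gap remaining. U.S. stays are much shorter and severity may differ, so publish both ratios each year without calling the remainder a difference in care quality.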